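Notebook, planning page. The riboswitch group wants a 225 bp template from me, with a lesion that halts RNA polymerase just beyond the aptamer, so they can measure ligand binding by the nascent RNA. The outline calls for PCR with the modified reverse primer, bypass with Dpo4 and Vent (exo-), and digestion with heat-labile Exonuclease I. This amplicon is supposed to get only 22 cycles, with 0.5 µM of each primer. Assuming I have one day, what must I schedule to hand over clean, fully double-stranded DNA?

With that much primer and so few cycles, I expect leftovers, and they decide the order of work. My first instinct would be to add the exonuclease to the bypass tube, since thermophilic enzymes sound harmless at 37 °C. But doing that with primers and dNTPs still around can produce primer dimers. The support for this is bench experience and no controlled test, which is enough for me to spend one column on it.

Why would it happen? Probably short primer matches hold better in the cooler tube and Dpo4 extends them. I don't need to settle whether Vent contributes, because a column removes both polymerases and the nucleotides. What matters is that Exonuclease I cannot digest a dimer once it is duplex, so the cleanup has to come first.

This is my schedule.

1. I will run some of the PCR on PAGE to look for residual primers and column-purify the rest. Only undetectable primers would justify direct addition later, as no safe threshold is known.
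2. I will run bypass at 55 °C for 1 h, setting out a fresh silica column while I wait.
3. The moment the hour ends, I will purify the reaction and put the DNA into exonuclease-compatible buffer with magnesium.
4. I will add 0.5 µl of heat-labile Exonuclease I per 100 µl and give it 4 min at 37 °C.
5. The tube will sit on ice until the block reaches 80 °C, then go back in for 1 min.
6. I will column-purify again and elute in 50 µl of 10 mM Tris-HCl, pH 8.0.
7. I will inspect the template on native and denaturing PAGE before handing it over.

The extra purification will probably lose some DNA, so I will make the PCR a little larger. I am setting out three columns and labelling the middle one "after bypass, before exonuclease."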